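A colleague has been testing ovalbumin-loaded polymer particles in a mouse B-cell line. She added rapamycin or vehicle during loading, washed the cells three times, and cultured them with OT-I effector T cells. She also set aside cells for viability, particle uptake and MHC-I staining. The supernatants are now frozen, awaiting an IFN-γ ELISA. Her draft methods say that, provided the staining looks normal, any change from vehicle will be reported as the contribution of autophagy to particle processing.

The design needs a minimal-peptide arm before it can support that interpretation. In human B-cell lines, rapamycin can reduce T-cell IFN-γ after thorough washing, even when the epitope is supplied ready to bind MHC-I. Viability, uptake and MHC-I may all look normal, so her checks could pass while the whole coculture is suppressed. The evidence is narrow and may not transfer to mouse cells, but she should plan for a fall and check.

She should repeat the experiment with particles and peptide side by side, under vehicle and every drug dose. Both antigens must give similar responses below saturation, since excess peptide can conceal suppression. For each run, she should divide drug by vehicle IFN-γ to obtain R for each antigen, then calculate D = ln(R for particles) − ln(R for peptide).

If both ratios fall and D is near zero, general suppression is the likely reading. If D differs from zero across independent runs, the effect is particle-specific, assuming suppression scales both arms alike. She must still account for uptake before calling it processing.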